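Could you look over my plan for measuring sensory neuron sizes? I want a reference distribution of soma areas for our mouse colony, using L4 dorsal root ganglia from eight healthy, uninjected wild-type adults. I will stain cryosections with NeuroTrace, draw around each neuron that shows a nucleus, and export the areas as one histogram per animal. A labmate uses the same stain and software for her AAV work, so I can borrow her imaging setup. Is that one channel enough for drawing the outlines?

Yes, outline on NeuroTrace as you propose.

The choice of channel deserves a second thought in experiments that may resemble your labmate's. In mouse sensory ganglia after high-dose intrathecal AAV9-GFP, some intensely GFP-positive neurons lack this Nissl stain and so never get outlined. Some neurons are also replaced by nodules of satellite glia. In that setting you would look for green neurons outside the outlines and score tissue damage separately.

Your mice are healthy and uninjected. They have no vector or reporter to bring about that loss of staining, so the ordinary procedure fits:

1. Section, stain and image all the ganglia in the same way.
2. Trace every neuron with a visible nucleus, spacing the sections so that no cell is measured twice.
3. Convert the areas to square micrometers with the image calibration.
4. Plot each animal's distribution using the same bins.

You need no reporter channel or extra lesion scoring for this purpose. Go ahead and build your reference distribution from the NeuroTrace outlines.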